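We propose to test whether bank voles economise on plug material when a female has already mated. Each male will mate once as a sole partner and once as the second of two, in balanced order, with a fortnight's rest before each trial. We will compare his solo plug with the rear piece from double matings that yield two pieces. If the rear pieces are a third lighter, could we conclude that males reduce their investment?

Review: Depletion from earlier matings would be the usual objection, but the rest periods and balanced order answer it.

My concern is that a whole object is being compared with a fragment assumed to be whole. Where two contributions can bond together, their eventual separation may leave some of one attached to the other. A tidy edge says little about who supplied what.

The fragment here is the rear piece. In bank voles it can represent only part of the second male's plug, the remainder being in the cervical piece alongside first-male material. A male producing identical plugs in both roles could therefore appear to cut back by a third. Your predicted result would not establish restraint.

Please treat individual masses from these split plugs as unmeasurable. Report positions, piece masses and totals, enter both males' values as missing, and state how many cases this removes. Adding back a fixed percentage won't work, as the limited evidence supplies none. Your rested single matings remain a sound measure of each male's plug size, although they cannot show how he responds to mating second. I would drop that claim and rebuild the aim around the solo weights.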